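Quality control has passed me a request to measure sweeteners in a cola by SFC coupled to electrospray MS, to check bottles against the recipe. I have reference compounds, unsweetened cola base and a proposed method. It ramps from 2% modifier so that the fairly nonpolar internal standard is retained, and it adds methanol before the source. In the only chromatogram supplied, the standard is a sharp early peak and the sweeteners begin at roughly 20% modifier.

An electrospray can pulse while the mobile phase is mostly CO2, so an early peak can vary widely in area while keeping its retention time. Adding methanol before the source does not necessarily prevent it. Here the exposed peak is the one I divide everything by. With independent errors, the ratio's RSD is about √(RSD(sweetener)² + RSD(standard)²), so a noisy standard could make a good bottle fail. I therefore expect to begin much higher than 2%.

To find the setting, I'll run a scouting gradient out to 50%. A hybrid-silica diol column at 40 °C, with methanol containing 20 mM ammonium formate, is a reasonable first try, provided every sweetener shows up. I'll work out the composition at which the first one elutes, taking the gradient delay into account, and begin a few points beneath it. If it really is 20%, I'll use about 16%.

That figure is provisional. There is little evidence on how much a higher start helps, and this column and source may not pulse at all. I'll spike the cola base and run about six replicates from 16% and another six from 2%. For each set I want the RSD of the standard alone, of each sweetener alone and of each ratio. If only the early peaks wander, pulsing is the likely cause, and steady UV areas for those peaks would strengthen that reading.

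Then I'll inspect the front of the chromatogram. The first sweeteners must still separate, and if they need low modifier to do so, I can't use this approach. The standard must also stand clear of the solvent front. If it doesn't, or if normalising makes precision worse, I'll choose one that runs among the sweeteners. Any candidate already present in the cola will have to be isotope-labelled.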